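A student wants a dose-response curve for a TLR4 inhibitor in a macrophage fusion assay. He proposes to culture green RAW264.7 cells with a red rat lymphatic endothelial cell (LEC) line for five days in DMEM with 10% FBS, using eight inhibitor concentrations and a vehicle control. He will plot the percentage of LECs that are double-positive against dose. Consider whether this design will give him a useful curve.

Question 1. What most limits the curve?

Serum leaves almost nothing to inhibit. For at least one rat LEC line, the uninhibited fraction is below 2% in 10% FBS, against roughly 30% in serum-free BSA medium. Adding LPS does not raise it with RAW264.7.

Question 2. How should he prepare the wells?

He should plate macrophages and LECs at 1:2.5 in DMEM with 5% FBS overnight, then rinse three times with DPBS. Five days follow in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, plus inhibitor or vehicle.

Question 3. When can he call the signal fusion?

He must first address possible LEC death and debris uptake by running co-cultures and LEC-only wells in both media. Using Hoechst and a viability dye, he counts live LECs and double-positive cells, then compares 50–100 of the latter with starved LECs. If BSA raises their number, and most have multiple intact nuclei in a cytoplasm filled with both colors, he should run all eight doses in BSA.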